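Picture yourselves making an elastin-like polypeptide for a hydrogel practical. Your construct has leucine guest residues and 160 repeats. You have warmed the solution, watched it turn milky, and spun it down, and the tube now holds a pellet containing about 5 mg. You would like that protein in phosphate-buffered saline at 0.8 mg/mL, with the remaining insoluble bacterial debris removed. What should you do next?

You may recall that leucine chains of about 20 repeats can stay aggregated well below their assembly temperature, especially above roughly 0.4 mg/mL. Those need minimal warm time and bath sonication on ice before the cold spin. But ours has 160 repeats, and chains that long redissolve readily. So carry on as usual. Add 6.25 mL of cold buffer, mix gently until the pellet disperses, spin cold, and keep the supernatant. Experience does vary among labs, so confirm on your routine gel that the protein is there.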